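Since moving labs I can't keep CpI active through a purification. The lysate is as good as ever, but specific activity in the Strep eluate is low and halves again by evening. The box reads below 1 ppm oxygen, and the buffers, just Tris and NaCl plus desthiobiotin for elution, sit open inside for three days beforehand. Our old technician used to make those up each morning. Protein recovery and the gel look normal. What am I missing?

My best bet is that you're missing sodium dithionite, which your technician probably added each morning because it decays in solution. Lysate consumes traces of oxygen, but purified CpI loses that protection, and the damage won't show on a gel.

Add 2 mM fresh dithionite to all buffers, using 100 mM Tris, pH 8, and 150 mM NaCl. Make the stock in buffer inside the box, from a recently opened bottle.

If that only partly helps, check these in order:

- The buffers may still hold oxygen, since the box sensor only reads the gas. Sparge for an hour before bringing them in, then stir overnight.
- Resin and plastics release oxygen. Bring plastics in several days early and wash the column with ten volumes of dithionite buffer.
- The sensor may read low, so check its calibration and regenerate the catalyst.

For a quick test, add a little methyl viologen, partly reduced to pale blue, to your buffer and column effluent. Rapid bleaching points to oxygen. Then split a lysate, purify with and without dithionite, and assay immediately and that evening. Don't expect it to revive old eluate, as oxygen damage is largely irreversible.

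If activity still falls, add 10% glycerol and freeze sealed aliquots in liquid nitrogen straight after elution.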